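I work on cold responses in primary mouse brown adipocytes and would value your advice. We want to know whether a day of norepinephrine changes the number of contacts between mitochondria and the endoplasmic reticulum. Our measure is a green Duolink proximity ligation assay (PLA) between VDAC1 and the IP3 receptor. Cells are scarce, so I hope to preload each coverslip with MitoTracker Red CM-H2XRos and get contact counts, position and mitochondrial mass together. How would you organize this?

Spend the extra cells on counting coverslips that never receive MitoTracker. This dye can reduce detectable PLA spots. Norepinephrine activates uncoupling in brown adipocytes and can change the membrane potential that drives dye uptake, so the loss may differ between groups.

From each preparation, plate a counting set and a localization set for both treatments. Load only the localization set, at 500 nM for 30 minutes, then fix and assay everything together. For the dye-free set, project whole-cell stacks, choose a common threshold from dye-free antibody omission controls, and divide spots by nuclei. Use the stained set to show spots against mitochondria in single planes.

Because potential may differ, measure mitochondrial area by immunofluorescence on additional coverslips. If it changes, also report mean dye-free spots per cell divided by mean area per cell.

The evidence is sparse, and I cannot predict the loss in adipocytes. To save cells later, image stained and unstained coverslips identically under both treatments and calculate 1 − (stained/unstained spots per cell). Combine the readouts only if the losses are similar and small relative to your effect.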